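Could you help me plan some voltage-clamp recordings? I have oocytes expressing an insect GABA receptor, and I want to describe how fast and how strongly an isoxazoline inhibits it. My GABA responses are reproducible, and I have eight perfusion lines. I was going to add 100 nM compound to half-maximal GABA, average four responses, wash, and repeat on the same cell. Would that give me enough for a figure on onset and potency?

Measure onset and potency in different cells, and keep each cell's first drug response out of any average across pulses. An allosteric antagonist can increase current on first contact. On Drosophila RDL, 100 nM lotilaner arriving with 1 μM GABA gives a first peak near 130% of control and later peaks near 70%. Averaging four such responses would look like weak inhibition and conceal the reversal.

Here is the plan I would follow.

1. Record a GABA concentration-response curve and select a concentration around EC10 or below for onset. Half-maximal GABA causes more desensitization and leaves less room to see an increase.
2. Take a cell that has never encountered the compound for every run. You cannot assume that washing restores its original state.
3. Apply five 30-second GABA pulses at one-minute intervals, and confirm that the responses are stable.
4. Keep that schedule for two to five more pulses, with compound and GABA arriving simultaneously.
5. Read the peak and the end-of-pulse current. Convert each to 100 × test current / corresponding current in the last control pulse, and plot the values by pulse number.
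6. Repeat in fresh cells with an open-channel blocker such as fipronil, which should inhibit during the first pulse. Also run the inactive enantiomer, which should remain within about 10% of control. Check its chiral purity, since traces of the active form matter at high doses.
7. Obtain potency from another set of cells, preincubating for about 75 seconds per concentration and testing with GABA near EC50. Do not use that curve to predict onset, because it can miss an overshoot and exaggerate early block.

Support for the overshoot is limited to lotilaner on the fly receptor at those concentrations. Your first pulses will show whether your combination behaves similarly, although they cannot tell you what happens in a treated insect.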